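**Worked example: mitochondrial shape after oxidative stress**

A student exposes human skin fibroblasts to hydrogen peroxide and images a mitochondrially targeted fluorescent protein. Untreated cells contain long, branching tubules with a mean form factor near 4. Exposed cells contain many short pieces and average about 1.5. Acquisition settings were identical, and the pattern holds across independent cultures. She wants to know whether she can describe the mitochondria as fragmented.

She can. Form factor is calculated as perimeter²/(4π × area). Long or branched objects have a great deal of outline for their area and score highly, while compact pieces approach the circular value of 1.

The index becomes ambiguous when control mitochondria are already near-round dots. From that starting point, both budding and lengthening push it upward, and an independent size measurement is needed to tell them apart. These fibroblasts begin with a tubular network and a score far above the minimum. Breaking such a network lowers form factor in the expected way, so the standard interpretation applies and electron microscopy is unnecessary for this conclusion.

The student should complete the routine analysis. She overlays the segmentation masks on the original images to confirm that they follow the mitochondria, averages the scores within each cell, and compares conditions using independent cultures as replicates. She then reports that peroxide fragmented the network and shows representative images. Whether fission accelerated or fusion slowed is a separate question that calls for time-lapse recordings.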